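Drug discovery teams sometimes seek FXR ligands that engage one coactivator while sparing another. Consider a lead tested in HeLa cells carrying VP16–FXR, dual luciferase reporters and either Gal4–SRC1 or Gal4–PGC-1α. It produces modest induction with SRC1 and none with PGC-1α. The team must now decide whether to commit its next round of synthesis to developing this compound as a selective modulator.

Calling the lead selective could mistake an assay limitation for pharmacology. Without added RXR, even potent FXR agonists may show no PGC-1α recruitment, although Gal4 provides the DNA anchor. Before committing, repeat both assays with and without unfused RXRα, starting near 5 ng plasmid per well of a 96-well plate and keeping total DNA constant. Include strong and weak reference agonists, since the need may vary between constructs. Express firefly/Renilla relative to each mixture's own vehicle control. If PGC-1α recruitment emerges with RXR, the original negative cannot justify a selectivity program.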